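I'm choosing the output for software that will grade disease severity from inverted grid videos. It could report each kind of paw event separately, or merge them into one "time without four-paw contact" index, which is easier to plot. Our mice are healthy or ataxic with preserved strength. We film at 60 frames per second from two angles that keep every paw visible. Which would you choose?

Hidden paws are the usual headache in tracking, but your two views cover that.

Merging assumes that every ingredient points the same way. An index that mixes mistakes with feats can cancel out or run backwards, and doing without support is probably a feat. Here a healthy mouse swinging from its forepaws would accumulate severity, while a rigidly attached ataxic mouse would be graded as well.

Keep the outputs separate. Hindlimb releases with the forepaws holding are much commoner in healthy mice, so provisionally read them as better function. Give missed grasps their own column, and assign no direction to forelimb releases. Also detect immobility, since ataxic mice pause more even when fall times match. Start the detector at 1 s, because 3 s could miss many pauses. These directions have limited support, so correlate each output with beam performance within each genotype before grading anything.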